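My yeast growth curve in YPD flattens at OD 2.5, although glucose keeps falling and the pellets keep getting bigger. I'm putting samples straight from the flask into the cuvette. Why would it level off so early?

Your spectrophotometer has almost certainly reached its limit, and the yeast are still growing, as the bigger pellets and falling glucose suggest. On most instruments, OD600 is only proportional to cell density up to about 0.5 to 0.8. Beyond that, repeated scattering and stray light compress the reading until it barely moves. A well-aerated YPD culture commonly reaches a corrected OD of 20 or more.

The fix is to dilute before reading:

- Aim for a reading between 0.1 and 0.5, then multiply by the dilution factor. Try 1:10 for moderately turbid samples and 1:50 or 1:100 for overnight cultures.
- Dilute in fresh YPD and blank against the same batch, since its colour varies with autoclaving.
- Swirl the flask before sampling and mix again just before reading, because yeast settle quickly.

To confirm it, read one of your plateau samples at 1:50 and 1:100. The corrected values should agree and come out well above 2.5.

Your early readings below about 0.5 are still usable for growth rate, but those on the plateau can't be reliably corrected, so repeat the curve. When you do, expect a real slowdown once the glucose runs out, followed by slower growth on the ethanol they have made.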